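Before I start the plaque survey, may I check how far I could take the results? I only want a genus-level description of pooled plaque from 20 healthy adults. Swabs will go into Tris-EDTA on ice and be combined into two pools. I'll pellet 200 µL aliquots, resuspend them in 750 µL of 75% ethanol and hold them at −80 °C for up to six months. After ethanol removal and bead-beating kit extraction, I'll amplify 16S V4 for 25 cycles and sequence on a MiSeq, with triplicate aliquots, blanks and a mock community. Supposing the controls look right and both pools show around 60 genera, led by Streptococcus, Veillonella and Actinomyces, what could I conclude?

Storage could distort the profile if some genera lost amplifiable DNA much faster than others. However, 75% ethanol suppresses growth and nuclease activity, and at −80 °C chemical damage is extremely slow. The V4 target is only about 250 bases long, so even DNA broken into pieces of several kilobases would mostly amplify. Displacing the leading genera would require severalfold selective losses, which six months under these conditions is unlikely to produce.

The transfers offer a more plausible route for loss. Tris-EDTA and ethanol can weaken membranes, and released DNA may leave with a discarded supernatant. Yet a short hold on ice should leave most plaque cells pelletable, and a residual 20 µL of buffer would dilute the ethanol only to about 73%. Spinning again before removing the ethanol, then letting the residue evaporate, should limit both loss and carryover. Some recovery bias may remain, particularly if the mock community bypasses storage, but it should affect proportions and marginal detections more than the broad description.

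Sampling depth sets the other limit. As a rough estimate, an aliquot containing a million to a hundred million cells supplies nanograms to hundreds of nanograms of DNA, enough for 25 cycles and well above ordinary reagent background. At an illustrative 30,000 reads, a genus at 0.1% gives about 30 reads, whereas one at 0.001% is usually missed. Around 60 genera is therefore credible as a detected count.

The intended conclusion would stand: these two plaque pools contain around 60 genera detectable by this method, with Streptococcus, Veillonella and Actinomyces contributing the most 16S reads, consistent with ordinary healthy plaque. Read shares are not exact cell shares, because recovery and gene copy number vary. The description applies to the pools, in which heavier swabs count for more, and does not show how many genera each adult carries.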